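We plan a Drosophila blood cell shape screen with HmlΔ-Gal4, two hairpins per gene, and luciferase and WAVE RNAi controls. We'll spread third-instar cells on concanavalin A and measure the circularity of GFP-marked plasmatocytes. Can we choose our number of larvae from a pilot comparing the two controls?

Sizing a screen from its controls fails if the driver or reference gene is ineffective in the cells being scored, because the pilot then measures only noise. Your combination would fail that way in lamellocytes. HmlΔ-Gal4 is off there, and WAVE or Arp2/3 loss leaves their shape normal. Those cells call for Tep4-Gal4, a progenitor driver that also acts in them more strongly than atilla-Gal4, with frl, Rac2 or Cdc42 controls.

You are scoring plasmatocytes, though, so neither mismatch exists. HmlΔ-Gal4 is active in them, and WAVE loss deforms them, whereas Tep4-Gal4 would spare them. Run the pilot as planned, average circularity within each larva, and use the variation between larvae to size the screen for the smallest change you care about.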